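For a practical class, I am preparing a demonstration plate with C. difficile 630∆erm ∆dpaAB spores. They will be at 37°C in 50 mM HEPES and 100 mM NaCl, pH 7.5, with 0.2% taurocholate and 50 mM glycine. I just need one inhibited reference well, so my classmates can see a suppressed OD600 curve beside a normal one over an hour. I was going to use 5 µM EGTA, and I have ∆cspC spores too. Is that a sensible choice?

Add the 5 µM EGTA to your reference well as planned, and run an otherwise identical untreated well from the same spore batch. That dose largely blocks germination of these spores in exactly this mixture.

EGTA becomes a problem when someone treats it as a "minus-calcium" control and concludes that calcium is a required co-germinant. The spores germinate without added calcium, whereas chelation disrupts every process that uses trace calcium, so a block cannot identify a signal. You only need a suppressed curve, and the reason for the suppression makes no difference to that use. You can do without a titration or calcium add-back.

Keep glycine at 50 mM, since less can hide the normal response. Even the untreated well will lose only 10–15% of its OD600 in the hour, so choose a plot scale that makes a small fall visible. Put the nongerminating ∆cspC spores in another well to show how much drift comes from settling. Label the reference "inhibited with 5 µM EGTA" and run the demonstration.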